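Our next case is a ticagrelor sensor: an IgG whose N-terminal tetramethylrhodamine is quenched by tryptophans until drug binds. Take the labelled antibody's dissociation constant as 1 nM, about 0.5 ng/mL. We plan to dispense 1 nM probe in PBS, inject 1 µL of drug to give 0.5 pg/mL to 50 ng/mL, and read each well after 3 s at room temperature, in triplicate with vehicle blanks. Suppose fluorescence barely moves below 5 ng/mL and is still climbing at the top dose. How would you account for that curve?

At equilibrium, a 1 nM dissociation constant and 1 nM IgG, carrying 2 nM sites, would give half-maximal signal near 1 ng/mL. Taking the doses as final concentrations, 5 ng/mL, about 10 nM, should fill nearly 90% of sites. Drug depletion by the probe therefore shifts the midpoint only about twofold and cannot explain this curve.

Incomplete binding can. With a typical association rate constant of roughly a million per molar per second, 10 nM drug fills about 3% of sites in 3 s, and 100 nM, near the top dose, fills about 25%. Half-filling the sites would take roughly 70 s and 7 s respectively. This predicts little movement below 5 ng/mL and a continuing rise at 50 ng/mL. Incomplete mixing of the 1 µL injection could add further delay.

Identical timing does not cancel the error, because high doses approach equilibrium faster than low ones. Vehicle blanks correct for dilution and injection artefacts but contain no binding reaction. The comparison is thus between a 3 s kinetic signal and an equilibrium constant.

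The curve most likely reflects binding read far too early, and it does not indicate poor affinity or the sensor's attainable detection limit. The wells should be mixed and followed until the low doses stop rising, roughly 30 to 60 minutes and possibly longer. The midpoint should then move towards 1 ng/mL, with a plateau at the top doses. The lowest pg/mL doses will remain undetectable because they can occupy only a tiny fraction of the probe.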